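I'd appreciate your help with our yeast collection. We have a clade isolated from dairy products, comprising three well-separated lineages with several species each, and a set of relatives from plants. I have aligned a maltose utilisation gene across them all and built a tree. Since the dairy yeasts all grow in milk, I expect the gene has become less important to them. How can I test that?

Sharing milk does not ensure shared selection. In a combined RELAX test, one lineage can yield significant intensification (K > 1) and conceal another's relaxation (K < 1).

Treat that fit as preliminary and run three more, each with one dairy lineage and its internal branches as test. Always designate the plant isolates as reference, leaving the other dairy lineages unlabelled. Adjust for multiple comparisons, then compare the directions of K. Generalise about dairy yeasts only if those agree. Otherwise, present each lineage's result, counting any nonsignificant one as unresolved.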